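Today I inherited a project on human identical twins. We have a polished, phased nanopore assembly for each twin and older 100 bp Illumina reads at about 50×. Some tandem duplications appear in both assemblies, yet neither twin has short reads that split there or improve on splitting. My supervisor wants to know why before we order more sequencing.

I cannot assume these junctions match the reference, because distinctive ones are often just poorly sequenced. First I will verify each allele against spanning long reads, since consensus errors would fool me. Then I need two measurements. One is the share of 100-base breakpoint windows that align better once the duplication alone is edited into the reference. The other is the number of real reads crossing the allele's junction flawlessly, which ordinary depth cannot tell me. A share below 0.3 means an uninformative junction. At least 0.5, with under five flawless reads, suggests poor sequencing, provided our supported duplications fare much better.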